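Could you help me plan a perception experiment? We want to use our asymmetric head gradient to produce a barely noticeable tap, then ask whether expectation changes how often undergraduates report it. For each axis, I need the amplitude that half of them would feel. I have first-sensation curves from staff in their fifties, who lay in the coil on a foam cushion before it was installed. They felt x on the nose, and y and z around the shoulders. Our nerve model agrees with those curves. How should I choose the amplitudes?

Calibrate on undergraduates inside the scanner, beginning with x. An amplitude that half your staff felt on the nose could be felt by most of your students.

The left-right threshold can climb by around 20 mT/m for each centimeter the head sits toward the feet. A cushion leaves that position unknown, and since the shoulders stop inward movement, any error is probably outward. Thresholds also climb with age, most of all on x. Your model can match the staff curves without describing your students.

1. Recruit 20–30 people of undergraduate age, because individuals differ more than twofold. Bringing the staff back would check the equipment but keep the age bias.
2. Place each person in the experiment's RF coil, as deep as you will ever position them. On a localizer, measure the distance from isocenter to the glabella, between the eyebrows.
3. For several rise times, raise the amplitude until it is felt, refine in small steps, and note where it is felt. Repeat 2 and 4 cm footward, then cover y and z.
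4. Fit the felt and unfelt outcomes to logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ. Here τ is zero-to-peak rise time, G is zero-to-peak amplitude, and the φₖ include mean-centered age and axial offset. Keep anyone who felt nothing at maximum output.
5. Calculate your stimulus as G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2, using your students' age and the deepest position. Reproduce that position in the experiment.
6. Before adding the staff data, compare at matched age and position. Divide any leftover gap by your measured slope per centimeter to see whether a believable displacement explains it.

The slope I quoted rests on a single coil, and the relative roles of position, age, and anatomy are unsettled, so rely on your own fit.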